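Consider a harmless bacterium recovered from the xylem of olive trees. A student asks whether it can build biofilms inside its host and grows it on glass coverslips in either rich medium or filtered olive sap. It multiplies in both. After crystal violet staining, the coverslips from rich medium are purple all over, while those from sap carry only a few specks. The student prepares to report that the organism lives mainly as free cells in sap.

That conclusion is premature, because the experiment supplies the host's fluid without its cellulose-rich vessel wall. A coating of carboxymethyl cellulose (CMC), anchored by dopamine, can increase coverage in sap severalfold. Test it before increasing inoculum or time.

Dissolve sodium CMC at 10 mg/mL in 0.1 M MES, pH 5.5, and add one-third volume of ethanol. Activate with one molar equivalent of DMTMM for 15 minutes, add 0.7 equivalents of dopamine hydrochloride, and stir for a day in darkness at room temperature. Dialyze against 1% NaCl for two days and water for three, then freeze-dry.

Prepare aqueous solutions at 0, 5, 10 and 20 mg/mL, each with 20 µL of 1 M NaOH per mL. Coat coverslips overnight at 37°C and rinse three times. Repeat the assay in both media, recording growth and stained area divided by total area. Choose the coating that best distinguishes cultures from matching cell-free blanks, as CMC may itself stain.

The evidence is limited, so this comparison is needed for each strain. Any gain could reflect wettability or dopamine rather than recognition of cellulose.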